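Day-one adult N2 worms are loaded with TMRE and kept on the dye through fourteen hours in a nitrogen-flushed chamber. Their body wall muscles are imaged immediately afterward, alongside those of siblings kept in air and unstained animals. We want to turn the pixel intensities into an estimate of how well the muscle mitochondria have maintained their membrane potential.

Begin with the sources of light. Polarized mitochondria accumulate TMRE, but hypoxia also produces mitochondrial protein aggregates that stain as puncta, even in N2.

Let ordinary mitochondrial pixels have background-corrected intensity m. If puncta cover a fraction f of the mask and are r times brighter, then

mean = (1 − f)m + frm = m[1 + f(r − 1)].

In air, f is nearly zero, so the extra factor does not cancel on normalization. Suppose m falls to 0.8 of control, with f = 0.125 and r = 3. The mean is then 0.8 × 1.25 = 1.0, and the depolarization disappears. Brightness thresholds and maximum projections worsen this by favoring puncta. Recovering m requires driving f toward zero, which leads to these steps.

1. Resolve the puncta in unsaturated stacks, for example with a 63× objective, a 23 µm field and ten slices.
2. Subtract a constant background from matched unstained worms, and measure single focused slices.
3. Segment permissively, ideally with a potential-independent marker, so that low values of m survive.
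4. Detect compact spots brighter than the adjoining mitochondrion. Tune size, roundness and contrast against blinded annotations, then lock the settings for both groups.
5. Dilate the spots by about one optical resolution width, since their light spreads, and delete them from the mask.
6. Estimate m as each worm's remaining median, which tolerates missed spots, and normalize to same-day air controls.
7. Separately report the excluded area fraction and puncta per field. Projections are suitable for counting.

The true bias is unmeasured, so compare results with and without exclusion and across detector settings. Overlays should show little removal in controls. Polarized fragments can resemble aggregates, so test the detector in an aggregate reporter strain. Finally, verify that FCCP collapses the retained signal, and note whether puncta persist, because their dependence on potential is unknown.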